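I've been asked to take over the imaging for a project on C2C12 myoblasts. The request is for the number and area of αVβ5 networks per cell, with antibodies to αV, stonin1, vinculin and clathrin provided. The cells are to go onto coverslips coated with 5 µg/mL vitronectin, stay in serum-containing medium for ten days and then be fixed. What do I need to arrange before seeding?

Do I need another coating? I would want fibrillar collagen I if I had only a few days, since it gives networks within three, when vitronectin might show me little beyond focal adhesions. But these cells get ten days, and by about then vitronectin has networks too. Making gels would solve a problem I don't have. I'll trace the interconnected, vinculin-negative structures using αV and stonin1, and score clathrin inside them afterward, because it occupies only about a fifth of their area. The vitronectin coverslips can go ahead as requested.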